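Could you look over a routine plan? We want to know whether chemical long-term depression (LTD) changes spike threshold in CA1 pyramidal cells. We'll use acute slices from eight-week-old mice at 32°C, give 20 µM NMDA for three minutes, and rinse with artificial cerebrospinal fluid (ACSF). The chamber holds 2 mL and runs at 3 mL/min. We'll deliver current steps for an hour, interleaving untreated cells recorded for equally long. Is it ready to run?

Threshold can drift during any long recording, but your time-matched cells take care of that.

I would hold off because you are relying on a rinse to stop a process that feeds itself. When excitation makes a cell more responsive to whatever excited it, the fading tail of a dose may be enough to keep it going.

Your bath needs two minutes for 95% exchange, even if well mixed. NMDA probably stays longer within the slice, acting on receptors that depolarization has freed from magnesium block. A cell that stays depolarized gives you no usable threshold, so you could end up comparing the hardiest treated neurons with an unselected control group, and calling the difference plasticity.

With plain washout, 20 µM NMDA for three minutes does leave some neurons permanently depolarized in slices of this age. Add a third line containing 100 µM APV to block the receptors. Prime it, match its delay so that it arrives just as NMDA delivery ends, and run it for five minutes before returning to ACSF. This timing still permits LTD. Make all the solutions in ACSF with 1.3 mM magnesium and 1 mM ascorbate. Give your controls the APV step alone, and compare threshold changes between groups. Before collecting data, run a pilot and count the cells in each group that fail to repolarize.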